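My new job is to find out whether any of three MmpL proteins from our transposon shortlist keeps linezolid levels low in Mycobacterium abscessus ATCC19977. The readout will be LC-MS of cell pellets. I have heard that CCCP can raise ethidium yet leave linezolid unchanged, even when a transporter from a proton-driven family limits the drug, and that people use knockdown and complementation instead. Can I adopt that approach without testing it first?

I can start with it, provided I keep its controls. It is workable, though it has not been shown to identify efflux more accurately than CCCP.

What matters most is that I drop nothing over a flat CCCP result. In this strain, 50 µM CCCP can leave linezolid unchanged although depleting MAB_2303 raises it. Substrates may differ in their sensitivity to the gradient, or CCCP may fail in the dense, long drug assay. Before interpreting a negative, I would split one culture and measure both compounds, with and without CCCP, at the drug assay's density, medium and duration. If ethidium stayed flat, I would lower the density or titrate CCCP.

For the genetics, I need six steps.

1. I will confirm that each knockdown sensitizes cells to linezolid.
2. I will induce CRISPR interference for 18–24 hours, including uninduced cells, a non-targeting guide and MmpL non-hits.
3. I will fix half of each culture for one hour in paraformaldehyde, at 2% for ethidium or 4% for LC-MS. At both strengths, I must check that CCCP raises ethidium only in live cells and that a known wall defect raises it in both halves.
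4. I will incubate cells at OD600 7.5 with 20 µM linezolid for four hours, wash twice cold and run LC-MS. Accumulation is A = pellet signal / (initial medium signal × optical density), with both signals normalized to an internal standard.
5. I will calculate A(depleted) / A(undepleted) across biological replicates. A rise only in live cells suggests efflux, while a rise in fixed cells too suggests leakiness. Calcein AM gives me a separate permeability check.
6. I will complement with the guide-resistant operon, beside a similarly expressed, predicted inactive version. I must measure linezolid here, since growth can partly recover without drug levels detectably falling.

Even full agreement won't prove pumping, because fixation could mask an effect on entry. I'll take all three candidates forward and frame the question as which of them limits accumulation.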